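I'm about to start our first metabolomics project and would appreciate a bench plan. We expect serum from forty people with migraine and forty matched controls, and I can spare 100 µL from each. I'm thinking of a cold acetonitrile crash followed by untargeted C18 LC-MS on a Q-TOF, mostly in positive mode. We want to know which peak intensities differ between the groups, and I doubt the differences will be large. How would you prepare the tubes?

Mix formic acid into the serum, to 1% (v/v), before any acetonitrile touches it. This improves reproducibility, mainly in the positive mode you plan to use. A plain crash would list slightly more features, but its extra scatter would make small differences harder to detect.

1. Take 50 µL per person, and use some of the remainder to make a pooled control. Set out 50 µL portions of that pool and of water for blanks.
2. Add 5.6 µL of 10% aqueous formic acid to every tube and mix. There is nothing more to gain by going up to 5%.
3. Work in small racks containing both cases and controls, keeping the interval between acid and solvent identical.
4. Add four volumes of cold acetonitrile, vortex and chill for 30 minutes.
5. Centrifuge at 16,000 × g for 15 minutes at 4 °C and take the supernatant.

Acid added to the final vials only partly tightens replicates and won't increase signal. Put it in first, and use that one preparation for all eighty people.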